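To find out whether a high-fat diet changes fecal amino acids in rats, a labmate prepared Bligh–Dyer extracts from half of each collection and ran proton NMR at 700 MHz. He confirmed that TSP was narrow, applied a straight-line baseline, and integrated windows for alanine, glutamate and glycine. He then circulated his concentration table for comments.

Ultrafilter matched aliquots from both diets at 3 kDa and overlay their spectra on yours. Despite narrow TSP, these extracts can retain broad background at 1–5 ppm that inflates each rat's integrals differently, and a straight line cannot remove it. If it is present, replace each point with its height above the minimum within ±175 Hz, then subtract the mean of the signal-free first sixteenth. Adjust that width until the baselines match the filtered ones, use it for both diets, and reintegrate away from water. Report differences that survive nearby widths and appear in the filtrates.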